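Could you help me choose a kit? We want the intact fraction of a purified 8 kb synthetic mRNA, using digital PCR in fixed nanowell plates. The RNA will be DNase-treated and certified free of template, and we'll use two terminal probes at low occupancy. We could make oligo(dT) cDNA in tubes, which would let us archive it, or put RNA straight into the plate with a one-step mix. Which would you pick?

Leftover template posing as intact RNA is the usual fear, but your treatment and certification cover that.

I'd think instead about how much has to go right before an unbroken molecule is scored as unbroken. When a measurement relies on an intermediate, it reports the flaws of the intermediate along with those of the sample. In your tube option, the intermediate is a cDNA that must extend nearly 8 kb. Each one that falls short of the 5′ target lights its well in one colour at most, so you would underrate the preparation and might discard usable mRNA. If the RNA is partitioned first, both targets need only be copied locally within the same well.

I'd try the one-step mix, with linkage Poisson-corrected for chance sharing of wells. In droplets, that approach can approximate electrophoresis for two regions on purified synthetic RNA as long as yours, where oligo(dT)-primed two-step can lose much of the linkage. I suspect that nanowells behave similarly, but their surfaces and reagents differ. Even among droplet users, results are mixed for reasons still unknown, and either workflow can make whole RNA seem fragmented.

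Before committing, take an aliquot whose integrity you have measured by electrophoresis and run it both ways on your plates. Buy the one-step kit if its corrected intact fraction comes close to that value. If both fall well short, keep using electrophoresis for the figure you report.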